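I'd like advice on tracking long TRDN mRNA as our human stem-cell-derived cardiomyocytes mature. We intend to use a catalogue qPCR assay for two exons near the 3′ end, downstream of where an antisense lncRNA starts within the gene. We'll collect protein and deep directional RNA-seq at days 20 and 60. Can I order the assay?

Check your reads first. In mouse heart, a sense RNA begins next to the antisense promoter and joins the long isoform's last exons, so distal assays count both. A human equivalent is unconfirmed.

At both ages, seek a nearby sense exon that splices onward without receiving upstream splices. If you find one, blot for the long protein and try primers straddling the promoter that also exclude the short form. Validate them on long-protein-positive material against material with the internal RNA but no long protein. If well-covered data show no such exon, order the catalogue assay.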